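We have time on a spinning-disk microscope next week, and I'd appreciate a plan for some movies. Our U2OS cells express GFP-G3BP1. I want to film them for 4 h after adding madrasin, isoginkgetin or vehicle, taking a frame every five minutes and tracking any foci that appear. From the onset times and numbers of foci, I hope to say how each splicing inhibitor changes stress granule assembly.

A quick reading of those movies would call madrasin an inducer and isoginkgetin inactive, and both calls would be wrong. Madrasin's G3BP1 puncta are not canonical stress granules. Isoginkgetin nearly abolishes arsenite-induced granules, which filming unstressed cells cannot reveal. Expect the same with your reporter.

Prepare two dishes each of vehicle, madrasin (30 μM) and isoginkgetin (100 μM). At 3.5 h, add 0.25 mM arsenite to one of each pair and film for the remaining 30 min. Check that most vehicle cells respond, then compare granule area and the fraction of positive cells.

GFP alone cannot identify the foci, so fix the dishes afterward and stain for eIF3b, eIF4B and RPS6. In additional dishes, separately test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM), with arsenite granules for comparison. Taken together, missing markers and resistance to both drugs indicate noncanonical puncta.

The movies won't tell you why either drug behaves this way. Take your assembly kinetics from the arsenite dishes, and report the madrasin-only foci as a separate measurement.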